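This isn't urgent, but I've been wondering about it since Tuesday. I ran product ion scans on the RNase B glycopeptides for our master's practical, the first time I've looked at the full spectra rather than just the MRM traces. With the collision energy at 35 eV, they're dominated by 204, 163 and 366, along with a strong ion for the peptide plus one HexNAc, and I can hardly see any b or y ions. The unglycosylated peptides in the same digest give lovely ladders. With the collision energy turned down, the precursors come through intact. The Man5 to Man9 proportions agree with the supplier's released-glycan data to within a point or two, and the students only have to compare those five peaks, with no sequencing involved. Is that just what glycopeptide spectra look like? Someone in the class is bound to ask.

Yes, that's just what glycopeptide spectra look like under collisional fragmentation, and your practical is fine as it stands. Glycosidic bonds break more easily than the peptide backbone, so the energy goes mostly into stripping off sugars, leaving few b and y ions.

For whoever asks, the main peaks are these:

- The ion at 204 is the HexNAc oxonium ion, here from the core GlcNAc.
- The ion at 163 is its hexose counterpart, prominent because these glycans are rich in mannose.
- The ion at 366 contains one hexose and one HexNAc.
- The peptide plus one HexNAc is called Y1, with a capital Y to distinguish it from peptide y ions.

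Showing the Man5 and Man9 spectra beside an unglycosylated peptide would make a nice teaching slide. The precursor changes with the glycan while Y1 stays put, showing that both glycoforms share the same peptide.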